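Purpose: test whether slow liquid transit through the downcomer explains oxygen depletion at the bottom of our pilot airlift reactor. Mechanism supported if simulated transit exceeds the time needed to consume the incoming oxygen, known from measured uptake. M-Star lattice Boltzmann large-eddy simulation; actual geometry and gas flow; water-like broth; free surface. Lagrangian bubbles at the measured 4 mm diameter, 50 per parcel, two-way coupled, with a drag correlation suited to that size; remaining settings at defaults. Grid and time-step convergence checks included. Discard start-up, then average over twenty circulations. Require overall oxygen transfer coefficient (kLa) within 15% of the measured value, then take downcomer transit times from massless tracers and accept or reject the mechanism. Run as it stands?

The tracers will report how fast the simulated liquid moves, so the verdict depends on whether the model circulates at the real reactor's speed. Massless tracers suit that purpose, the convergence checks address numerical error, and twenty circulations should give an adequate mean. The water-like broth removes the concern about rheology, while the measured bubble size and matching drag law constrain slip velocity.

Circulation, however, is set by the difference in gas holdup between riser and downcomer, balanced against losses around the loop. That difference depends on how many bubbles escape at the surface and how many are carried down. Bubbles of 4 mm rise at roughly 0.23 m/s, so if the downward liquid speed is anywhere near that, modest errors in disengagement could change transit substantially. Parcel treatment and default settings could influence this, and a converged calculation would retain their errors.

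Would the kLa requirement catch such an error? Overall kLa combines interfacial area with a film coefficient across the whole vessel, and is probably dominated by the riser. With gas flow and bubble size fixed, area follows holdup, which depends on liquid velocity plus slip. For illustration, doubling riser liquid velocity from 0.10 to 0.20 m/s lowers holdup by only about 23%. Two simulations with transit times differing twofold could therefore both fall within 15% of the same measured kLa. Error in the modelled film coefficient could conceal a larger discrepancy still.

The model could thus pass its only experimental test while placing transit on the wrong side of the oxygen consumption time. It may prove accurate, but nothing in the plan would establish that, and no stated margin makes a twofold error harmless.

That sends me back to what moves the simulated liquid, and whether a parcel of fifty bubbles pushes as hard as fifty separate ones. An airlift has no impeller, so any force lost in the grouping comes directly out of the circulation. Transit would lengthen and favour the proposed mechanism, and grid refinement would not restore the missing force.

The plan leaves this to a default, whose behaviour is a finding from only a few numerical experiments and cannot be inferred from physics. M-Star has by default scaled a parcel's force on the liquid by the square root of its bubble count, so fifty push like about seven. At pilot scale this tends to cut liquid speed roughly in half while hardly moving kLa. The third-law coupling exponent in the installed version will show whether that applies here.

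I would not run the plan as it stands. Set that exponent to 1, so that each parcel transmits its full force, and compare mean downcomer velocity with one shorter run tracking individual bubbles at the same gas flow. Once those agree, average over the twenty circulations and compare tracer transit with the oxygen consumption time.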